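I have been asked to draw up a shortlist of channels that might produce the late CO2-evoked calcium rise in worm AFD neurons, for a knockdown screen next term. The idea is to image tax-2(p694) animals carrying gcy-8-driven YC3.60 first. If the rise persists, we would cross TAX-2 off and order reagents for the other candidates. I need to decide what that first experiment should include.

Normally I would let the available mutant stand for gene loss, but p694 is a promoter allele and likely keeps some function in AFD. Its rise actually grows, whereas recordings of the null, ot25, lack one. I could spend a term hunting an unnecessary second channel.

So I will image ot25 as well, quantifying dip, rise and spike separately. Its sensor is dim, so I will believe a missing rise only when wild type, equally dim at the same exposure, still shows one. TAX-2 stays on the shortlist unless the rise survives in the null.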